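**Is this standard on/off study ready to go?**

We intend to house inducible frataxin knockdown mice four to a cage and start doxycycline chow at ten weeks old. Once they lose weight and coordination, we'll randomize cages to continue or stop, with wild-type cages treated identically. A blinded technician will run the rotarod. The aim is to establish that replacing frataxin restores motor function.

**Accepted answer**

Consider everything that differs between your arms. One regains a protein, but it also stops taking a drug. Wherever drug and defect strain the same machinery, the combination can cause illness that ends when either is removed. Normal animals can't reveal this, since they never have the combination.

Your knockdowns have frataxin-poor mitochondria whose translation is also being inhibited by doxycycline. Some of their recovery could be relief from the antibiotic, which you would report as protein rescue. The evidence for this is thin and labs disagree, so it calls for a check.

The plan is ready to test reversibility, but your stated aim needs frataxin restored under continued doxycycline. Add two performance-matched, randomized groups that stay on the chow, one given an AAV with a frataxin cDNA recoded to resist the shRNA, and one given empty vector. Make this the primary comparison, with withdrawal alongside. Titrate first for near-normal expression, watching for cardiac excess, and dose some healthy mice to detect toxicity. Then track behavior and tissue protein for about twelve weeks. Credit frataxin if the restoring vector outperforms the empty one.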